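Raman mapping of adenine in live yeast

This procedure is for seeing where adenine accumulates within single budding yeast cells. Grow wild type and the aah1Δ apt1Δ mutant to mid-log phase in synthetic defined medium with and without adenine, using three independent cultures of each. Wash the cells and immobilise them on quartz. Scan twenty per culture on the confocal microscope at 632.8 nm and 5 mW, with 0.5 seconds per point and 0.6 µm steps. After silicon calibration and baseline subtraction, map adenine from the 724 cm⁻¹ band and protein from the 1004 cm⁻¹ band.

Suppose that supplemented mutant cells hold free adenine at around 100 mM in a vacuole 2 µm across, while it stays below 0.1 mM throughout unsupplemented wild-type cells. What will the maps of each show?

The 724 cm⁻¹ ring-breathing signal scales with the amount of adenine in the focal volume. A 2 µm vacuole spans three or four steps and fills much of the confocal depth, so its signal is only moderately diluted by its surroundings.

Adenine in RNA, DNA and ATP scatters here too, so could a ribosome-rich region imitate a deposit? Roughly 20 mg/mL of RNA corresponds to about 15 mM adenine residues. Free nucleotides add a few millimolar, and DNA adds little. This background is about fivefold below the vacuolar concentration, broadly spread and present in both strains, so it cannot produce a comparable spot.

Supplemented mutant cells will therefore show a distinct 724 cm⁻¹ patch about 2 µm across, several times brighter than the cytoplasm and coinciding with a dip in the 1004 cm⁻¹ map, because the vacuole is relatively protein-poor. Unsupplemented wild-type cells will show only a faint, noisy, diffuse signal with no bright patch, their free adenine being far below detection. The protein map will outline the cell body in both.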